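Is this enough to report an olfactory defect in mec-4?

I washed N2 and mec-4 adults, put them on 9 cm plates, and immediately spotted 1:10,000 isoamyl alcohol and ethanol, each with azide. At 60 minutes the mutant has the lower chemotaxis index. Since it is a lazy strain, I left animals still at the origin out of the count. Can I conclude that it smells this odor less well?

That conclusion could mistake a late start for poor smell. Washed mec-4 worms clump for roughly 15 minutes while N2 follows the fresh gradient, and dropping origin worms cannot restore that exposure.

Repeat with both strains on plates without odorant or azide. Wait 15 minutes, confirm dispersal, then spot odorant and ethanol. Add azide to both spots five minutes later. After a fixed period exceeding two hours, calculate (odor − control) / (odor + control) from trapped worms only. The bias is inferred, so run both schedules to gauge its size.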